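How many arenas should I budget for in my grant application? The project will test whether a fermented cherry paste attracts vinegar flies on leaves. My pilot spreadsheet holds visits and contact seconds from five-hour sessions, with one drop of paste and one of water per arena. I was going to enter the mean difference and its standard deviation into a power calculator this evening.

Repeat the pilot with the paste opposite plain agar, and power the project on that contrast. Even a foodless gel can collect several times the visits that water does. Your present difference may thus exaggerate the ingredients' effect and leave you with too few arenas.

Prepare the blank from agar and water only, starting around 1–2%, and confirm that bait-sized drops last the session. Use equal volumes on opposite leaflets, random sides and separate drinking water. Include agar–water arenas to learn how much the blank alone draws your flies. You cannot use those to correct the old numbers, because agar gets much less attention when food is beside it.

From the paste–agar arenas, calculate the standard deviation, s, of the within-arena differences in visits. Choose the smallest difference worth detecting, d. For 80% power at a two-sided 5% level, you need approximately n = 7.85 × (s/d)² + 2 arenas, rounded up. Allow a margin for uncertainty in s, and budget separately for each pairing and seasonal morph.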